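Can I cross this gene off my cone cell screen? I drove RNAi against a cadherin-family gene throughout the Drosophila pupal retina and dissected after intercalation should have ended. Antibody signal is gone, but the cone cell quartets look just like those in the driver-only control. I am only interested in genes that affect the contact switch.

Crossing it off now could discard a real regulator. Knockdown everywhere can preserve the adhesive balance between competing junctions, while knockdown in particular cells upsets it. Express the hairpin in small marked clones, then group ommatidia by whether it hits one or both anterior/posterior cones, polar/equatorial cones or surrounding primary pigment cells. Don't skip the primaries or merge the groups, because the effect may be confined to one position. Compare each group's failure fraction with unaffected ommatidia in that eye and with your whole-retina knockdown, and then decide.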